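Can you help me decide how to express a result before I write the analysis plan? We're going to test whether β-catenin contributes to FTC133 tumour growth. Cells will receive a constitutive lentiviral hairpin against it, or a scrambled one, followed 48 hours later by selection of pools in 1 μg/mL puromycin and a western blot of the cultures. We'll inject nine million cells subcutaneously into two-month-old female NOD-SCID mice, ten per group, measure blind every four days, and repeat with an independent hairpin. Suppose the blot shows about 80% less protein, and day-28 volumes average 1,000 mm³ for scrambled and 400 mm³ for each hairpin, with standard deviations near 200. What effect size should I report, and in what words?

The natural reading is a 60% reduction in mean day-28 volume, a knockdown-to-control ratio of 0.40. With ten mice per group and those standard deviations, the 95% confidence interval is roughly 43–72%. The absolute difference is 600 mm³, with an interval of roughly 410–790.

Your blot describes the cultures, so could knockdown fade during four weeks without puromycin? It could, but silencing or outgrowth of escaping cells would restore growth and narrow the gap. It could not create this difference. Fading would matter if you had found no effect, or were claiming to measure the full consequence of losing β-catenin. You are reporting what the hairpins did, and two independent sequences agree.

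The 60% therefore holds. Prespecify the ratio of day-28 means for each hairpin against its scrambled control, and write: "Each of two independent hairpins, which lowered β-catenin by about 80% before implantation, reduced mean day-28 tumour volume by 60% (400 versus 1,000 mm³; approximate 95% CI 43–72%; ten mice per group), indicating that β-catenin contributes to FTC133 xenograft growth."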